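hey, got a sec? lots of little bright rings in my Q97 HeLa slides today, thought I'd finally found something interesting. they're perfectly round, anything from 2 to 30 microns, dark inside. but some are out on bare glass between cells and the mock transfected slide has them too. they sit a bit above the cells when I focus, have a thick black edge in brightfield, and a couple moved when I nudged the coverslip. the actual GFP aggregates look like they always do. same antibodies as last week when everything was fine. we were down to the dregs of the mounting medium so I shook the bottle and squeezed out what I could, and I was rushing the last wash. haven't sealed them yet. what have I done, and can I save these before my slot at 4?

Those are air bubbles, almost certainly from shaking the mounting medium, and yes, you can save the slides. The thick black edge and the movement give them away, and your staining should be fine.

If there are enough clear fields, just seal and image those. Otherwise, allow about 30 minutes to remount:

- Borrow fresh medium of the same type, or spin your dregs in a microfuge tube at full speed for two minutes and pipette from below any foam.
- Lay each slide in PBS for 5 to 10 minutes until the coverslip floats free. Don't slide or pry it, as that scrapes off cells, and keep track of the cell side.
- Wash twice for five minutes in PBS in the dark, which also makes up for the rushed wash.
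- Wick off the excess without letting the cells dry, then lower the coverslip at an angle onto about 5 to 10 µl of medium for a small round, or 20 µl for a 22 mm square.
- Seal with nail polish and give it 15 minutes to dry.

Try the mock slide first. If your medium is hard-setting and has started to cure, soak longer in PBS at 37 °C. It won't have set again by 4, so just tack the corners and image gently.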